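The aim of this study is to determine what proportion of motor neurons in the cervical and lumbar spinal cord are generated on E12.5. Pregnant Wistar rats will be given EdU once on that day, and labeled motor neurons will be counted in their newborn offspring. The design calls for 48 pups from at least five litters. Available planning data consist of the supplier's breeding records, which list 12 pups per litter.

Dosing will start at 25 mg/kg, since one larger EdU dose can reduce live births and make the supplier's untreated mean an overestimate. Doses of 10 to 25 mg/kg generally spare litters while marking neurons clearly, so projections will provisionally assume 12 pups each. Because this range is unconfirmed for our strain and tissue, we will inspect labeling in the first cohort and divide its mean live births by 12, counting lost litters as zero. A clear shortfall with strong signal will prompt a reduction toward 10 mg/kg before additional dams are requested.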